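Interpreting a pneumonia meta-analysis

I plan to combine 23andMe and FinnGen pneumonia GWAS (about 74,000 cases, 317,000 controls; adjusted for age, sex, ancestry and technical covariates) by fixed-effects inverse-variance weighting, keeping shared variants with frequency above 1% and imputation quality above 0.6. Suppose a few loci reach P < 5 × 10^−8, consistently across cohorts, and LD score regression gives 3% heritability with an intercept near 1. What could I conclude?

Let's start with what could produce these signals. Ancestry differences or relatedness could inflate the statistics, but appreciable inflation should lift the LD score intercept. We have an intercept near 1 and agreement across separately recruited cohorts, so that explanation is weak.

Next we might wonder about smoking, which is heritable, raises pneumonia risk and isn't among our covariates. An allele that increases smoking and thereby causes pneumonia is still a real risk allele, so this concerns the route of its effect. How large could that route be? With these numbers, we need an odds ratio of roughly 1.035 to reach significance at a common variant. Typical smoking variants shift smoking prevalence by under a percentage point, which, even if smoking doubles risk, gives an odds ratio below about 1.01. The unusually strong CHRNA5 region could come closer, but we would recognise it. For heritability, an illustrative genetic correlation with smoking of 0.3 to 0.4 would mean roughly 10–15% of the genetic variance is shared, leaving most of our estimate intact. Adjusting for smoking could also introduce collider bias.

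So we can conclude that these loci are credibly associated with pneumonia susceptibility, and that common variants collectively explain a small share of its variation, about 3% on whichever scale we used. That is SNP heritability for broadly defined pneumonia in these populations, including indirect routes, and it leaves out most rare variation. Identifying the causal genes and mechanisms would take fine-mapping and functional work.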